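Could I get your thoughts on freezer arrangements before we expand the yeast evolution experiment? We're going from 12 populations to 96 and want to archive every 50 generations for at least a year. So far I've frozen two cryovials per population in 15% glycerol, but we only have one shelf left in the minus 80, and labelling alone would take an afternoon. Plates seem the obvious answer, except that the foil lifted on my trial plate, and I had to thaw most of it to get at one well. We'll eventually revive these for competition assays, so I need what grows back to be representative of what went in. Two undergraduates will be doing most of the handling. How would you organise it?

I'd use plates, frozen in duplicate, and plan on thawing a whole working plate whenever you need samples. The second copy stays untouched as the master, ideally in another freezer.

Your foil most likely lifted because the adhesive wasn't rated for minus 80 or the rims were wet. Use sterile polypropylene plates and freezer-rated foil, rolled onto dry rims at room temperature, with a lid on top. Heat sealing is better if you can borrow a sealer. Test either for a week with dye in alternate wells.

Give the undergraduates a checklist, and supervise the first two rounds:

- Apply printed cryolabels showing date, generation and copy to the plate bodies, and check the A1 orientation.
- Prefill wells with 50 µL of 45% glycerol.
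- Resuspend the cultures thoroughly, then mix in 100 µL with a multichannel and fresh filter tips, giving 15% glycerol.
- Seal, freeze promptly, and log the rack position and any mistakes.

At ten generations a day, you'll have 73 timepoints, or 146 plates a year. That should fit on a typical shelf, but measure your racks first. If space is tight, duplicate only alternate timepoints. Also, 96 populations leave no blanks, so consider 93 with three asymmetric blank wells to reveal contamination and rotated plates.

To revive, thaw the working plate completely, spin briefly before peeling, mix well, and transfer 10 to 20 µL into about 1 mL of medium. That carries roughly 100,000 cells or more from a dense culture, sampling it more reliably than a scrape. Give all competitors, including the reference, the same one or two growth cycles before assaying. Repeated thawing can select for freeze tolerance, so aliquot popular timepoints at the first thaw, or better, freeze extra copies at the outset.

If you'll mostly retrieve individual populations, use barcoded screw-cap tubes in 96-position racks for the working copy. They cost more and take more room, but need no labelling and come out singly.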